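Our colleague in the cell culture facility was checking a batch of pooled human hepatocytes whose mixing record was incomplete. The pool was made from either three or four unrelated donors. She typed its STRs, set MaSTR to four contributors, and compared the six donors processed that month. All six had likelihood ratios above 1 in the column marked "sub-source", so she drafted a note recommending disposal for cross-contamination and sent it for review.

These values do not establish contamination. That column holds the Simple LR, which multiplies locus results without tracking contributor position. With one contributor too many, expect it to exceed 1 even for absent donors, probably because they can fit different components at different loci.

Use the Overall LR, despite its "sub-sub-source" label, after confirming the installed version's definitions. It multiplies across loci within each position, then averages those products, so absent donors generally stay below or near 1. Compare all six under both three and four contributors before discarding anything.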